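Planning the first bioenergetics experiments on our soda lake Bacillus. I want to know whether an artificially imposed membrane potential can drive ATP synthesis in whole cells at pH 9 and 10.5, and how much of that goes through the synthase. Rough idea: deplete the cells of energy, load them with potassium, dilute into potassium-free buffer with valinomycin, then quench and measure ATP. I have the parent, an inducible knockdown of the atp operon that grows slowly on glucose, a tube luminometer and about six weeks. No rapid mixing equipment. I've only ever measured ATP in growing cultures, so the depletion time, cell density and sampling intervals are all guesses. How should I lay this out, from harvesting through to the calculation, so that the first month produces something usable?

Spend week one on depletion, week two on timing at pH 9, and weeks three and four comparing strains at both pH values with three independent cultures, leaving two weeks spare.

Grow both strains on glucose with inducer, harvest in mid-log phase, and verify knockdown by immunoblot or ATPase activity. Wash twice and starve at pH 9, sampling for four hours. Choose the shortest time leaving 10 to 20% of starting ATP with recovery in both strains on refeeding with 5 mM glucose, which can yield ATP without the synthase. Repeat this check on an aliquot of every starved batch.

Load at an OD600 near 50 in buffer containing 200 mM potassium and 10 µM valinomycin for 30 minutes. Dilute 500-fold into stirred sodium carbonate buffer with 1 µM valinomycin, giving nominally 160 mV. Sample at 10, 20, 40 and 120 seconds into cold perchloric acid (0.5 M final), neutralize, and read against matched standards. Quench a separate baseline, and check sensitivity beforehand. Keep pH electrodes out of working buffer, because they leak potassium.

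Subtract a control diluted into 200 mM potassium and express the gain per mg protein. Parent minus knockdown estimates the synthase contribution but misses residual enzyme, so also try 100 µM DCCD pretreatment. Skip that subtraction if the knockdown recovers poorly on glucose, since a weak response to the potential could then reflect general metabolic impairment.

A flat result at pH 10.5 may be real, since the reversed pH gradient opposes the potential. If pH 9 is also flat, try pH 8 and more valinomycin to establish a positive control.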